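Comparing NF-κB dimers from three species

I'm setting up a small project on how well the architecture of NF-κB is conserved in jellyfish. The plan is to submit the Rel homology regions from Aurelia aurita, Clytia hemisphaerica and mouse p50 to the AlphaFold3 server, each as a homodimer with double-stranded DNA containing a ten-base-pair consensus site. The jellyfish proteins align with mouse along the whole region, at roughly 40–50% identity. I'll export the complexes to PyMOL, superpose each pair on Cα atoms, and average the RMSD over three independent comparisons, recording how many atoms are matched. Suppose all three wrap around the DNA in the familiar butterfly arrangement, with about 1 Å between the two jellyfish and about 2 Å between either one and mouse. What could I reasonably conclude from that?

The first consideration is what the predictor contributes besides folding each sequence. AlphaFold3 has learned from DNA-bound Rel structures and may use them as templates, so it could pull the jellyfish models towards the familiar arrangement. To overturn the broad conclusion, however, the real proteins would need a different fold or binding mode. That is unlikely at 40–50% identity across the whole region, where homology modelling is dependable. Errors of around an ångström in loops or domain orientation are quite plausible, so the fine ranking is less secure. Confidence scores at the interfaces and a comparison of the mouse model with its crystal structure would help gauge this.

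The DNA also does more than mark the binding site. It positions the N-terminal domains, which are flexibly hinged to the dimerization domains, and the server will generally build a complex whether or not binding is strong. Using the same duplex makes the comparison fair, but the result describes the bound conformation and says little about affinity or sequence preference.

Finally, PyMOL's align command discards poorly fitting pairs by default, which lowers the RMSD. This would mislead if the fit retained only one domain or a small core. Recording the matched atoms addresses that, provided they cover most of both chains. Repeating a superposition on identical coordinates returns the same number, so the three comparisons should use separately seeded predictions.

With good coverage and confidence, the reasonable conclusion is that both jellyfish proteins are predicted to retain the Rel fold and the DNA-bound dimer architecture of mouse p50. The jellyfish models resemble each other more than either resembles mouse, which is consistent with their closer relationship, although the 1 Å versus 2 Å gap is not a measured structural or evolutionary distance. Conserved binding specificity and function would need experimental evidence.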